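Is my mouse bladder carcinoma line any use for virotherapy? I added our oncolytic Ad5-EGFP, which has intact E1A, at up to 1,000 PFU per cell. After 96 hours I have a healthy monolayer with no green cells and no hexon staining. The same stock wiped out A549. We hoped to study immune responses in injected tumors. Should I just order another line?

Blot for E1A first, because all your readouts can be negative after successful entry. A mouse line can stop at early expression and still increase MHC I and CD80 and respond as a tumor. Collect lysates 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell, plus an immediately washed sample for carryover. New E1A means you keep the line. Replace it only if the top dose is negative while A549 is positive. The precedent is just one line with one backbone, so verify efficacy in immunocompetent mice.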